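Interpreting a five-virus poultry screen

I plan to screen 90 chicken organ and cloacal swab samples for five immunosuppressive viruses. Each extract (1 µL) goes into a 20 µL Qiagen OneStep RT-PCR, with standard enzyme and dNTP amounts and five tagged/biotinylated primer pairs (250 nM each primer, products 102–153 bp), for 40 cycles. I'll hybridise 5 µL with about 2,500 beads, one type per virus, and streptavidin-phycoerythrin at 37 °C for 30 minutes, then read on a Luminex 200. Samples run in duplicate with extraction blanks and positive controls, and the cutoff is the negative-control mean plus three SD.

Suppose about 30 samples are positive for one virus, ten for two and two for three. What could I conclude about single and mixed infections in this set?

The obvious reading is that 42 of the 90 samples contain at least one panel virus, and that 12 of those contain more than one.

That would be misleading if an abundant target routinely used up shared reagents and hid a second virus. However, each product is capped by its own primers at 250 nM. At about 150 bp, complete conversion would consume roughly 75 µM of nucleotides, against 1,600 µM in the standard mix. Even all five together would use less than a quarter. Products this short also make modest demands on the polymerase, and 40 cycles give a scarcer target time to appear using its own untouched primers. As for the reporter, the amount of biotin entering each hybridisation is fixed by the primers, however many targets amplify, and each product has its own beads. A very strong target might weaken one already near the detection limit, but a positive call only requires clearing the cutoff, so this is unlikely to alter the overall pattern.

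With passing controls and agreeing duplicates, the straightforward reading holds. About 33% of samples have a single detectable infection, 11% have two viruses and 2% have three, while 53% have none detected. Single infections predominate in this set, but mixed infections are common, accounting for about 13% of all samples and 29% of the positives.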